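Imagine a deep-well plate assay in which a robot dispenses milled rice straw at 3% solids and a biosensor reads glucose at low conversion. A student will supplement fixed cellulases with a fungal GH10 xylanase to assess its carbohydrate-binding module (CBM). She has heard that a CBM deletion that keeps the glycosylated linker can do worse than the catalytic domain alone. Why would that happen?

**1. What does the linker do, and why?**

It can push the dose needed to double glucose release to about four times the bare domain's, while the full enzyme stays ahead of both. The likeliest reason is that it attaches to straw at sites away from xylan, although obstruction by its bulk remains conceivable.

**2. Could she assume that factor, or check it quickly on purified xylan?**

She can do neither. The effect is not consistent across laboratories, and it disappears on isolated xylan. She needs straw in the wells and all three proteins, made in one host and assayed well below their melting temperatures.

**3. How should she use the plates?**

She should run replicate molar dilution series and interpolate doses giving equal glucose at several targets, with errors. The bare-to-full dose ratio gives the net benefit of CBM plus linker. The linker-bearing-to-bare ratio shows how far a CBM-only deletion would multiply that figure. If this second ratio is one within error, she can use either truncation. Otherwise, she should report both.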